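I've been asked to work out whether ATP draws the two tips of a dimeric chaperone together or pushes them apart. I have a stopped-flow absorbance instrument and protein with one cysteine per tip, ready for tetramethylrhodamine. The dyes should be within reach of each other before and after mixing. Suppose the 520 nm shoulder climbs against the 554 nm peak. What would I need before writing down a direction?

I'd need more than that trace, since stacking takes alignment as well as contact. In a detergent-solubilized KcsA variant heavily labeled with this dye, acid spreads the inner-gate sites, yet dimer absorbance grows. That isn't established for chaperones, but I should allow either direction.

So I'll measure fluorescence anisotropy with and without ATP, at about 0.5 and 0.05 dyes per subunit. Transfer between identical dyes (homo-FRET) depolarizes the heavier sample. If that extra depolarization shrinks while lifetimes hold steady, the tips separate. I'll time the transition by absorbance and let anisotropy assign its direction.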